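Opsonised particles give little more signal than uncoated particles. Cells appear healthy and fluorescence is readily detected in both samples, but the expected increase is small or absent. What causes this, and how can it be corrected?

Most often, either the uncoated particles are being opsonised by serum in the medium, or surface-bound particles are being counted as uptake. Work through the causes in this order:

1. Serum is coating the control. Wash the cells and run the assay in serum-free medium containing calcium and magnesium. Heat inactivation removes complement activity but leaves antibodies. Bare polystyrene is also readily eaten, so block both preparations with 1% IgG-free BSA.
2. External particles are masking the difference. Quench fluorescein-labelled surfaces with about 0.2% trypan blue just before reading. Internally dyed beads quench poorly, so identify external ones with an antibody on chilled, unpermeabilised cells.
3. Uptake has saturated. Given enough particles and time, the control catches up. Try 3 and 10 particles per cell for 10, 20 and 40 minutes, and check that the detector is on scale.
4. The coating has failed. Check it with fluorescent anti-IgG or anti-C3. Recoat for 30 to 60 minutes at 37°C with specific IgG just below the agglutinating concentration, or for 30 minutes with 10 to 50% complement-active serum. Recount afterwards, because washing losses can cancel a real increase.
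5. The cells cannot respond to that opsonin. Check receptor expression and antibody isotype, and omit Fc block before uptake. Rabbit IgG works well with both mouse and human phagocytes. THP-1 and U937 cells generally perform better after differentiation, and complement-mediated uptake often needs activation.

The quickest way to separate these is to stain the particles for opsonin, then compare coated and uncoated particles for 15 minutes, with and without serum, reading total and internal signal. Include an ice or cytochalasin D control to establish the binding background. Report particles or fluorescence per cell as well as percentage positive, which plateaus early.

If the difference remains small, try sheep red cells with and without rabbit anti-sheep red cell IgG, since their uncoated uptake is very low. A clear increase implicates your particles, while none points to the cells.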